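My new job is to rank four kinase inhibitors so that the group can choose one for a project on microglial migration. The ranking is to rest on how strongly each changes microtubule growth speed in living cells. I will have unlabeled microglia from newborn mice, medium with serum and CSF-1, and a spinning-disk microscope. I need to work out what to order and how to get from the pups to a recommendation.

The ranking depends on good comet tracks, so reporter delivery comes first. My reflex would be mRNA, or a microglia-evolved capsid with a 5-7 day wait, on the grounds that microglia resist ordinary AAV. But in neonatal mouse microglia grown with serum and CSF-1, single-stranded AAV-DJ yields enough plus-tip eGFP to track in two days. Low expression gives discrete comets, and I need only some cells labeled. I'll order that catalogue capsid with a CBh-driven reporter.

I'll triturate P2-P3 brains and grow them in DMEM with 10% FBS for 10-14 days. Then I'll shake at 300 rpm for 60 minutes and plate the released microglia on collagen IV-coated glass, in the same medium plus 10 ng/mL CSF-1. That gives me up to four days.

The next morning I'll infect at an MOI of 5 × 10^4. For 20,000 cells, that means 1 × 10^9 vector genomes. Two days later I'll apply each inhibitor or vehicle for a matched time and take 300 frames at one per second.

Not every lab gets the same results with this vector, and microglia can sense viruses, so my first preparation also gets untreated, virus-only and LPS (5 µg/mL) wells. At 48 hours I'll compare percentage fluorescent, trackable comets, survival, and Nos2, Ptgs2 and Il1b expression. The virus alone causes no detectable rise in inflammatory markers, although the testing behind that is limited and could miss a brief response. Should tracking fail or the cells be sick or activated, I'll try a different dose or lot first, keeping mRNA or a specialized capsid for a persistent problem.

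I expect clear comets in cells that otherwise resemble untreated ones. Given that, I'll repeat the day-two imaging across independent preparations, express each inhibitor's growth speed relative to its own vehicle control, and recommend the one with the largest consistent change.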